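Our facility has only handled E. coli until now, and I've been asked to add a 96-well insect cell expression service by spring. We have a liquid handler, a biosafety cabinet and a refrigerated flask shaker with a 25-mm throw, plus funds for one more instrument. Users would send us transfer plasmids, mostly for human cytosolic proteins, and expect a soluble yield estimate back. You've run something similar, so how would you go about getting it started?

I'd buy a cooled incubator shaker with a 3 mm throw that can run loaded blocks continuously at 1,200 rpm, with some speed to spare. Much slower, Hi5 and swollen, infected Sf9 tend to settle, making yields erratic even when uninfected Sf9 grow well. Your 25 mm shaker suits flasks and 24-well blocks, but mixes 96-well blocks less reliably.

1. Establish Sf9 in serum-free medium at 27 °C and about 130 rpm, then bank mycoplasma-tested cells. Dedicate the flask shaker to them and schedule cabinet use apart from bacterial work.

2. Standardize on one vector system and tag. Bac-to-Bac uses your E. coli skills, and EMBacY adds a fluorescent infection marker. Choose flashBAC for fewer steps if users have compatible plasmids.

3. Transfect Sf9, collect virus after five days (four in 96-well blocks, to limit evaporation) and amplify once. Keep sterile steps in the cabinet unless your handler has HEPA protection.

4. Infect 0.5 mL at 2 million cells/mL in 2 mL round, U-bottom wells under breathable seals, with humidification. Use 1,200 rpm, including for any virus production in these blocks. Try virus at 1:100 and 1:1,000, and harvest around 72 hours.

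5. Automate lysis and affinity capture from clarified lysate. Compare eluates with BSA standards on gels and report approximate mg/L ranges, since scale-up changes yields.

6. Pilot a dozen known proteins against 50 mL flasks, including GFP and uninfected controls. The speed needed varies with well shape and fill, so check infected wells for sediment as soon as the shaker stops. If agreement is poor, launch with 24-well blocks while you optimize.

Allow three months for setup and quote users about four weeks per batch.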